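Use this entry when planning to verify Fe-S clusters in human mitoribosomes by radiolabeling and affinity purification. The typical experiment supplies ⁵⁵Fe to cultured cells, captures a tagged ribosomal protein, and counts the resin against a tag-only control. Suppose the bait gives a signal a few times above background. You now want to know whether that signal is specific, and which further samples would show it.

Most people would first knock down ISCU2 or another core assembly factor and expect the signal to shrink. However, such cells accumulate iron, and the signal may grow instead, leading you to reject a real cluster. The added counts might come from aggregates or from iron adhering to the ribosome. Experience differs between laboratories, so diagnose your own system.

**Set up the comparison.**

1. Use an inducible FLAG-tagged subunit that does not ligate a cluster, such as mS27. Use mitochondria-targeted FLAG-EGFP for background.
2. Treat both lines with core-factor siRNA or mock transfection on days 0 and 3, supplying ⁵⁵Fe-transferrin after the second round.
3. Add doxycycline to 2 μg/ml on day 4. Collect the cells on day 6 and verify depletion.
4. Purify from lysed mitochondria-enriched fractions. Count the lysate as well as the resin, and express both per unit of input protein.
5. Probe a blot for bait and partners to judge recovery.

**Match your outcome.**

- If bait counts are lower, with background and recovery unchanged, the conventional test stands. Contaminating iron could only have raised them.
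- If bait counts are level or higher, and lysate iron or background is up, the test says nothing about the cluster. Continue below.
- If all readings are unchanged, withhold judgment until you have independent evidence.

**When extra iron could mask the answer, remove the cluster-ligating subunits.**

Repeat the schedule with siRNAs against both mS25 and bS18m in place of the core-factor siRNA. Expect fewer partners on the blot, because losing either protein impairs small-subunit assembly. For that reason, the result connects iron to the particle without proving that it sits at the cysteines.

Make sure lysate ⁵⁵Fe remains similar across conditions, since a change in cellular labeling would confound this comparison too. If it does remain similar and bait counts drop toward the FLAG-EGFP level, accept the signal as specific to the mitoribosome.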